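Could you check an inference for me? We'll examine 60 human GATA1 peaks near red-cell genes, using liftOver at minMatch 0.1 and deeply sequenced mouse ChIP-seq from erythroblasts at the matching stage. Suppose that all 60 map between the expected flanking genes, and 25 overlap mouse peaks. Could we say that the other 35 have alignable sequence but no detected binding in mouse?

Your design depends on one search for counterparts, and any such search can overlook real ones. That does harm when its failures are taken for absences. With human–mouse liftOver, it inflates the non-alignable group, which is why that label normally needs a failure in an independent multispecies alignment as well.

But in the outcome you describe, there are no failures. A peak counts as alignable if either source places it, and the chains would have placed all 60, in the right neighbourhoods. A second source would have nothing to rescue.

So yes, you could say that. Go ahead with liftOver alone, and report 25 peaks as conserved and 35 as alignable without detected mouse binding.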